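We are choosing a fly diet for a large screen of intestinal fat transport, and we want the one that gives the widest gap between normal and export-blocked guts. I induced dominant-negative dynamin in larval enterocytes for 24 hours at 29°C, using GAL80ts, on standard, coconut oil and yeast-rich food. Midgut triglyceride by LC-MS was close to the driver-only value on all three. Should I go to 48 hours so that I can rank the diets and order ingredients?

Go shorter, to about 6 hours, and do not rank the diets from these data. Droplets accumulate within 3 to 6 hours of inducing this block and are strongly reduced by 24. Your values may simply have been taken after the store drained. A later failure of uptake could explain the decline, but that has not been tested.

The window comes from qualitative imaging of second instars, and diet may move it. On each food, stain with Nile red at 0, 3, 6, 9, 12 and 24 hours, including equally shifted driver-only larvae. Select the earliest time that looks like lipophorin knockdown.

For the repeat, rear at 18°C nearly to harvest stage and use prewarmed food, staggering transfers so that dissection delays do not lengthen induction. Scale the internal standard from a triglyceride assay of spare guts, normalise to polar lipid and confirm retention in stained siblings. Then rank the diets by their excess over matched controls. If the screen cannot accommodate such tight timing, use lipophorin knockdown, whose retention lasts.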